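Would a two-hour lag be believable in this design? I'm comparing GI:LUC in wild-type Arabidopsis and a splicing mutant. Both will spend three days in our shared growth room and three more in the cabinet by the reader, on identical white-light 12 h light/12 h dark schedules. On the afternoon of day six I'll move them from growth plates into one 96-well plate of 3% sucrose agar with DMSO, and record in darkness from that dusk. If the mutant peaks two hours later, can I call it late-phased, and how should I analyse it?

A hasty verdict would write off the lag as a product of those three days beside the reader, and would throw away a real phenotype. Waiting does delay Arabidopsis rhythms in darkness, by about an hour per cycle, when seedlings spend one to three additional light/dark cycles in 96-well plates, growing older as they sit there. Your cabinet days are simply part of the normal six days on growth plates. Both genotypes start recording at six days old on the day they enter the wells, so they have neither extra age nor extra time in wells.

Analyse the run in the ordinary way. Fit each seedling's trace by FFT-NLLS over the same time window, and tabulate period, phase and relative amplitude error. Express peak times relative to the last dawn, then calculate the mutant minus wild-type difference with its confidence interval. Give the periods too, as in any description of a clock mutant.

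Keep your schedule as written, and report a two-hour lag whose interval excludes zero as later GI:LUC phase in the mutant in darkness.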